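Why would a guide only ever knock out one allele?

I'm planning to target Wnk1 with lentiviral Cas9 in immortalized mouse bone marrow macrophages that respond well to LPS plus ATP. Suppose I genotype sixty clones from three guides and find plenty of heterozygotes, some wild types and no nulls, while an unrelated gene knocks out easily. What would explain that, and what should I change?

That is the expected outcome in these cells, and the heterozygotes would show that your guides cut. Wnk1 nulls are not recovered through cloning when the NLRP3 inflammasome is intact.

The dependence on the pathway is known: take away NLRP3, ASC or caspase-1 and nulls become recoverable, whereas taking away RIPK1 does not help. What becomes of the missing cells is less certain. Losing WNK1 increases chloride loss, potassium loss and inflammasome activation in stimulated macrophages, which makes pyroptosis the likely explanation. They could also survive but fail to grow into colonies.

You needn't settle that to move on. For a permanent knockout, put the same guides into an NLRP3-, ASC- or caspase-1-deficient parent. Screen 18–36 clones by sequencing and immunoblot, and expect about one in five to be null.

If you need the inflammasome response to ATP, skip cloning. Obtain floxed Wnk1 CreERT2 macrophages, give tamoxifen for 48 hours, and check depletion by blot. Their long-term growth isn't established, so run the assay straight away.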